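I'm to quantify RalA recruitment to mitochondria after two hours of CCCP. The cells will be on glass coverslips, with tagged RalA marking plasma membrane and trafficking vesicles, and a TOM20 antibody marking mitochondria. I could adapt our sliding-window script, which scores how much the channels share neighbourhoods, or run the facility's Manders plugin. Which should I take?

Manders credits arrival only if the signals also coincide. A method with a second condition built in loses whatever fails it. I remember the P450 assay that reads low because enzyme has to be reduced before it can bind carbon monoxide and be seen. My equivalent of unreduced enzyme would be RalA on vesicles just off the mitochondrial edge, and I could end up reporting no recruitment.

That is where Ral puncta tend to sit after CCCP, so I expect to need the script. I'll confirm the offset with line profiles, checking solvent controls too. Then I'll try windows from 4 pixels to a cell's width on pilot images, freeze the best size, and apply it to every fresh sample.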